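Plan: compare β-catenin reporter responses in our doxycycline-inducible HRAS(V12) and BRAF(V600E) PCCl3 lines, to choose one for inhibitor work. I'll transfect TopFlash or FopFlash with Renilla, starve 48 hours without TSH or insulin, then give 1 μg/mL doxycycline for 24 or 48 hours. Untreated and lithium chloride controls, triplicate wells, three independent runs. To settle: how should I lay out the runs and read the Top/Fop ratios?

A rise in Top/Fop after doxycycline should mean more β-catenin/TCF transcription. Give each run both lines and both reporters, with untreated, doxycycline and lithium chloride wells in triplicate at each time point. That makes 72 wells per run. Transfect from one master mix per reporter, and harvest controls alongside treated wells.

Could the oncogenes distort the normalizer? MAPK signalling can raise general expression and stimulate the promoter driving Renilla. However, Top and Fop wells receive the same Renilla plasmid and treatment, so that shift cancels in the ratio, as should general effects on firefly expression. It would have to differ between Top and Fop wells to mislead, and there is little reason to expect that.

The ratio therefore stands. Divide firefly by Renilla in each well, average the triplicates, calculate Top/Fop, and express it relative to the same line's time-matched untreated value. Compare log fold changes with n = 3 runs, using lithium to confirm that each line can respond. Choose the line and time with the larger reproducible induction.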